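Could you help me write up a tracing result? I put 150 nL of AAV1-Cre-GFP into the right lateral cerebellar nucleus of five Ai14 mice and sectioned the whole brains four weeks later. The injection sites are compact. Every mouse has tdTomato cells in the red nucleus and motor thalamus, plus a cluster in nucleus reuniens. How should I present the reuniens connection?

Call it unresolved for now. Reuniens receives input from the parabrachial nucleus, which surrounds the superior cerebellar peduncle. Virus can reach it from a compact injection, probably along that tract, and can do so in all five mice. A trace of Cre fully activates tdTomato, so false targets look convincing.

1. Follow the peduncle rostrally and examine the whole right parabrachial nucleus, including its external lateral part. Check the adjacent cerebellar, vestibular and cochlear nuclei too.
2. Image nuclear GFP in parabrachial cells, the injection core and ventrolateral thalamus at identical settings. Faint, thalamus-like signal fits transsynaptic labeling, whereas core-like signal suggests direct infection.
3. Look for dense fibers in the right central and basomedial amygdala, another warning sign.
4. Exclude mice with substantial parabrachial infection or strongly labeled parabrachial outputs. In the rest, see whether reuniens counts follow trace infection.
5. Before claiming the connection, inject a retrograde tracer into reuniens and look for lateral nucleus somata.

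The brightness comparison is only a rough guide, and finding leakage would not disprove the projection.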